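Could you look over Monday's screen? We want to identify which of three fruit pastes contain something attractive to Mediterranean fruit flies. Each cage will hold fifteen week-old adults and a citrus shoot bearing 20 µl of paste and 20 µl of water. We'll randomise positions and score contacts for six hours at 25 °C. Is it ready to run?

Consider how much your control takes away: the fruit, but also the body of the droplet. Removing a material removes its commonplace properties along with its special ones, so the special ones seem to matter more than they do. A transporter in artificial membranes can appear calcium-regulated although magnesium serves equally well, probably because the membranes just need divalent ions.

Likewise, any persistent moist spot might serve your flies, and all three pastes could pass undeservedly. Drosophila suzukii spends far longer on plain agar than on water. I'd suspect this in your species until you've checked.

Before Monday, find an agar concentration that stays raised for six hours, starting around 1–2%, with no sugar, dye or preservative. Set each paste opposite 20 µl of that, and provide drinking water elsewhere. Include agar-versus-water cages to gauge the background, and judge each paste by its ratio to the agar in its own cage.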